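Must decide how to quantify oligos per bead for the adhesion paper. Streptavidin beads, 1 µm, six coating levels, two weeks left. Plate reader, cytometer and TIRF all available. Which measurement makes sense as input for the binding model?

Use calibrated flow cytometry to measure hybridizable oligos per bead, and check the absolute scale with the plate reader. Flow gives you both the mean and the spread for all six levels in an afternoon. A binding model needs accessible sites, though, and those available for brief binding may be far fewer. With strands hybridized to a saturated biotinylated linker, a short imager may find only hundreds per bead, so never substitute nominal capacity.

- Order a dye-labeled complementary strand and MESF calibration beads for the same dye today, since delivery is your main schedule risk. Alexa Fluor 647 is a good choice because bead autofluorescence is usually lower in the red.
- Incubate about a million beads in 100 µL of 200 nM labeled strand for an hour, in PBS with 0.5 M added NaCl and 0.05% Tween-20, then wash three times. Confirm on the highest coating that doubling the concentration adds no signal.
- Include uncoated beads and a noncomplementary labeled strand for background. Run slowly, gate on singlets and collect at least 10,000 per sample, with identical fluorescence settings for samples and standards.
- Prepare three independent coatings per level, so that your error bars reflect preparation variability.

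MESF values are equivalents of free dye, so DNA attachment and crowding can bias them. For the cross-check, release the labeled strand from a counted number of beads by heating in low-salt buffer, remove the beads while warm, and read the supernatant against standards of the same strand treated identically. Do this for the top two or three levels with about 10 million beads each. If the methods disagree, use the release assay to set the scale, which also works if the MESF beads arrive late.

If adhesion relies on short, transient duplexes, also order an imager and count sites by DNA-PAINT, starting with the highest coating. Record whole beads with inclined illumination and an astigmatic lens at 500 pM for 30 minutes, diluting if spots overlap. Sites are roughly events divided by on-rate × concentration × time, which a kinetic simulation refines. Otherwise, I would use TIRF only if the lowest coatings are lost in the cytometer's background, where bleaching steps or qPAINT can count sparse sites.

For the model, divide the mean count by the surface area, 3.14 µm² for a 1 µm bead. Report flow values as hybridizable density, and rerun the fit at the upper and lower calibration limits. For transient binding, use the PAINT counts with the same on-rate you assumed to obtain them.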